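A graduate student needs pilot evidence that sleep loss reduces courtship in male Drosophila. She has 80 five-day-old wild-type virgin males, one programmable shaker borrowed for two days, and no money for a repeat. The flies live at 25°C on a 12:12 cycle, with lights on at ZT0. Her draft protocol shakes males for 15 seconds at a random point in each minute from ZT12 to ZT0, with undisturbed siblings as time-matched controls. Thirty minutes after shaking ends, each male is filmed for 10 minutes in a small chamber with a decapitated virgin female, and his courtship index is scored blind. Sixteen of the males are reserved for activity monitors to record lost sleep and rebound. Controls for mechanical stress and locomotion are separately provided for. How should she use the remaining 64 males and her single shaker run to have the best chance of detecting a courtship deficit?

A five-day-old virgin male is strongly motivated to court, and that motivation competes with his need to sleep. He will also be tested near his morning activity peak, just after being handled. One lost night could therefore produce clear rebound in the monitors while leaving ten minutes of courtship almost intact. The decapitated female helps by giving less stimulation than a moving one, but the main risk remains that the treatment is too mild.

Consider what the draft leaves untouched. Males take a substantial daytime siesta, so shaking only from ZT12 to ZT0 lets them begin the night well rested. Including the preceding day removes that sleep too, and should raise sleep pressure at testing.

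Would two full days be better still? Probably not by much. Sleep pressure is unlikely to rise indefinitely, and increasingly tired flies tend to doze through the stimulus, while injury and disrupted feeding may accumulate. A deficit in battered flies would say little about sleep. Shaking harder has a similar drawback, and the present schedule already prevents the five quiet minutes conventionally scored as sleep.

It is tempting to compare several durations, but look at the cost. Four groups of 16 would reliably detect only a difference of about one standard deviation between any pair, whereas two groups of 32 can detect about 0.7. Courtship scores vary widely, and she needs evidence of an effect before she needs its time course. Nor should she worry that an earlier start confounds time of day, provided both groups are tested together at the original hour. Blind scoring and the separate stress and locomotion controls address the other obvious objections.

She should therefore randomise 32 males to 24 hours of shaking on food, from ZT0 to the next ZT0, and leave 32 undisturbed, with the monitor flies split between the same treatments. If she cannot film them all at once, she should use balanced batches and keep waiting deprived males shaking until thirty minutes before their turn, so that recovery sleep does not erode the effect. The best duration is uncertain, but this is a reasonably strong bet over a single night.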